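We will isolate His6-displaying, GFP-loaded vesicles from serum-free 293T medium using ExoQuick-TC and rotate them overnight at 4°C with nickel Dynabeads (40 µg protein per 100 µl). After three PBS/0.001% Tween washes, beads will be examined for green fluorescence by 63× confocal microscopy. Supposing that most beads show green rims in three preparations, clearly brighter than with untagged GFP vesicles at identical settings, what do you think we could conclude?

My first question is what else could make a bead's edge green. Magnetic polymer beads autofluoresce, and because their iron oxide absorbs and scatters light, that background can look like a rim in a confocal section. Unlabelled material from the medium might add a little. But the control uses the same beads and settings, with vesicles prepared the same way. To explain a clear difference in three preparations, background would have to be consistently much greater in the tagged sample, and I see no reason for a His6 tag to cause that.

Next I wonder about nonspecific sticking. ExoQuick brings down proteins and aggregates along with vesicles, and an overnight incubation with so little Tween will allow some adsorption. Again, the untagged GFP vesicles experience all of this. The tagged preparation would need to be considerably brighter per microgram to mimic capture, which is unlikely with the same GFP loading method and easily checked by reading the input fluorescence. At 0.001%, Tween is also unlikely to dissolve the vesicles.

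Finally, I ask whether the green material could be free protein. Free GFP without a His6 tag should bind poorly, and equally in both samples. It would take a soluble species carrying both His6 and GFP to give a false tag-dependent signal. With the tag displayed outside and GFP loaded inside, vesicles are the much likelier link between the two.

I would conclude that the His6 tag is accessible on the vesicle surface and mediates reproducible capture of GFP-containing vesicles on the nickel beads, above nonspecific binding. The rims are what I would expect from a coat of particles too small to resolve individually. They do not tell me what fraction of the vesicles was captured, how pure they are, or whether every one remains intact.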